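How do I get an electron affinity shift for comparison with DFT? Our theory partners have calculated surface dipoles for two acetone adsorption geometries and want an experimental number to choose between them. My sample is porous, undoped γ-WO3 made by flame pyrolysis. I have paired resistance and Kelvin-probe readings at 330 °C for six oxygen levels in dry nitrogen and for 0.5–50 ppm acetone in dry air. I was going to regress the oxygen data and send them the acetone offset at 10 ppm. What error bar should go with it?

Your largest uncertainty is probably whether you have a reference slope at all, and a regression error bar will not capture that.

The offset equals an affinity change only if oxygen alters band bending alone and the bulk stays unchanged. With your material, a dry oxygen series can relate resistance to work function non-monotonically. One suggestion is that adsorbed oxygen molecules shift the surface dipole with no corresponding resistance change. Support for this is limited, but you can check the shape in your own data. If the curve doubles back, even the sign of your offset can depend on the points fitted.

1. Confirm that your setup gives classical behavior with SnO2.
2. Draw R against oxygen and φ against oxygen. Add descending steps if you lack them. You need both to increase reversibly, and you need ln R to be straight against φ. If either condition fails, show the series with no fit.
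3. Fit acetone by itself using ln(R/R_air) = Δφ/(mkT), with kT = 52 meV. This series may well be linear regardless, making its slope the better evidence about transduction. An m near one fits depletion-controlled transport, while one far below suggests something beyond band bending.
4. If you have an independently validated slope and an unchanged bulk, compute Δχ = Δφ − m_ref·kT·ln(R/R_air).
5. Otherwise, evaluate that expression across plausible m_ref values, including one and your acetone value, and send the whole range. Underestimating m_ref by just 0.1 creates a false affinity decrease of about 12 meV per decade of resistance drop.
6. Compare the range with your probe's noise floor, and seek spectroscopic support before crediting an adsorbate.

Using the acetone slope as m_ref gives roughly zero by construction. That does not rule out a dipole, because a proportional contribution is absorbed into the slope. If your range covers both predictions, tell your partners that these measurements cannot choose between the geometries.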